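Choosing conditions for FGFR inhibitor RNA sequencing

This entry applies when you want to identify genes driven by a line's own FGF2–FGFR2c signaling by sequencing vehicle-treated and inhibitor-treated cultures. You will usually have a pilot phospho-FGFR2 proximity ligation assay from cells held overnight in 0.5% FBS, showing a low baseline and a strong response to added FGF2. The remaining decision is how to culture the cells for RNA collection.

1. Repeat the pilot with 16 hours in 10% FBS as the main condition. Starvation can deplete endogenous FGF2, leaving the inhibitor nothing to block even though the positive control works.
2. Carry a 0.5% FBS arm in parallel. Evidence for depletion is limited and labs using other cells get differing results, so every line needs checking.
3. Treat each arm for 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or the combination, all with 5 µg/mL heparan sulfate. This separates basal activity from the ability to respond.
4. Stain ligand-free wells from both arms for FGF2 and compare with puncta per nucleus. A joint fall in low serum points to an interrupted loop.
5. Collect RNA in full serum if both fall, because starved cultures could yield a misleadingly short gene list. If both persist, use low serum for its cleaner background.
6. Confirm with FGF2 neutralization and knockdown before calling any genes autocrine targets, since serum factors may also activate the receptor.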